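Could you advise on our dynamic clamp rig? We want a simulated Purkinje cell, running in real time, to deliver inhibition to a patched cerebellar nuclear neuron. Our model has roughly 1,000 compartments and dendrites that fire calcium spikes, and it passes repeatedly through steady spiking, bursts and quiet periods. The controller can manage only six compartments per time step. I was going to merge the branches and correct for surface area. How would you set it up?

Reserve one compartment for distance. Merging pulls the dendritic spike generator toward the soma, so your patched neuron could receive only bursts and pauses. Correcting area or adding dendritic load is unlikely to restore steady spiking.

Leave the soma alone and build three successive dendritic cylinders, using radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ for each group of branches. Join them to the soma through a cable with the dendrites' active and passive properties, initially 400 µm long and 3 µm across. Scale dendritic capacitance, calcium shell depth and all channel, pump and exchanger densities by C, the ratio of old to new dendritic area.

The decisive work is tuning that cable offline at your axial resistivity, recalculating C as you go. Lengthen it if bursts begin immediately. If they disappear, explore both longer and shorter cables. Require all three phases, with no calcium spikes during steady firing and one per burst.

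Those starting dimensions come from a single model, and the cable is artificial, so also compare any synaptic responses with the original before going live.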